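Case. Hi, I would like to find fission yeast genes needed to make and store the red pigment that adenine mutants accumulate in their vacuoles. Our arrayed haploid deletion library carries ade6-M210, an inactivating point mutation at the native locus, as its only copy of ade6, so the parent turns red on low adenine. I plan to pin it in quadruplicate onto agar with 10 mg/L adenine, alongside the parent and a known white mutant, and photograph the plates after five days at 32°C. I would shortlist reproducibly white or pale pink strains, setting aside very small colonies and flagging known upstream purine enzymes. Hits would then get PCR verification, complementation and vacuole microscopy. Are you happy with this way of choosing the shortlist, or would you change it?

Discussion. Choosing by colour assumes that a pale colony has a defect in making or storing pigment. The strongest rival is that it never switched on much purine synthesis. Pigment accumulates once adenine runs low and the intermediate ahead of the Ade6 block builds up, so a slow grower could stay pale simply by using less adenine. However, 10 mg/L is a customary limiting level for this yeast, five days allows ample development, and neighbouring colonies draw on the same agar. Very small colonies are also being set aside. Some moderately slow strains may slip through, but they are unlikely to swamp the shortlist.

A strain could instead be white because it has regained Ade6 activity. Altered silencing would matter for a functional reporter placed in heterochromatin, but it cannot repair a point mutation at the native locus. The known complementation between M210 and M216 needs a second allele, which these haploids lack. Revertants and spontaneous upstream purine mutations remain possible, and quadruplicates pinned from one stock would share them. Restoring the deleted gene would not restore redness in those strains, though, so the planned complementation would remove them. Deletions that cut the supply of precursor are already anticipated by flagging upstream enzymes.

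The opposite error would be a storage mutant that stays red because pigment forms in the cytosol. As a matter of known fission yeast biology, normal colour depends on glutathione and transport into the vacuole, and disrupting that route reduces it. Including pale pink strains should therefore capture partial defects. Redundant transporters may be missed, and discarding tiny colonies may lose some sick vacuolar mutants. Those limits prevent a claim of completeness, but they do not undermine the genes that are found, and microscopy will help separate abnormal vacuoles from normal ones lacking pigment.

On balance, reproducible pallor in a reasonably growing colony is very likely to enrich for the intended genes, and the main impostors meet an existing filter or follow-up test. The shortlist can be chosen exactly as proposed.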